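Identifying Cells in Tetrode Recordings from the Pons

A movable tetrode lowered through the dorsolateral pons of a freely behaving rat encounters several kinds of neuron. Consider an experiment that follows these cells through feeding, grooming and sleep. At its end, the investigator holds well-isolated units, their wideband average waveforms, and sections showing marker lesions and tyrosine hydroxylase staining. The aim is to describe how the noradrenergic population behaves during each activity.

The most useful waveform feature is how late the trough falls in proportion to the first phase. Ordinary spikes vary greatly in length, but their phases lengthen together, so a width criterion admits the slow ones. Noradrenergic-type spikes have an unremarkable first phase followed by a delayed trough. Many lack the classic notch, and insisting on it can discard most of them. A ratio removes overall stretching and reveals the delay.

1. Apply the same filter to all units. Use a band comparable to 0.3–3 kHz if borrowing the values below.
2. Take each unit's largest waveform, point its main peak upward, and define onset by one fixed rule.
3. Measure D2 from onset to the baseline crossing after the peak. Measure D3 from onset to the subsequent trough.
4. Calculate D3/D2. Ordinary spikes should fall near 1.5. If they do not, review the landmarks and filtering.
5. Plot D3 against D2. Expect ordinary spikes along a tight line and candidates scattered above it.
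6. Draw a histogram of the ratios with behavioral firing concealed. Treat values above about 1.7 as candidates, shifting the boundary to the observed gap. Leave a distribution without a gap undivided.
7. Label candidates putative noradrenergic only when their sites lie among tyrosine hydroxylase-positive neurons, since other cells can share the waveform. Place all remaining units in the other group.
8. Recalculate ratios across states and firing rates, because faster firing may raise them slightly. Rerun the analysis with borderline units reassigned.

Regular waking discharge near 1 Hz, with an interval coefficient of variation no greater than 0.5, adds support. Silence in REM must not guide selection if REM activity is an outcome.

The 1.7 boundary has not been independently validated and derives from glass electrodes, which makes step 6 essential for tetrodes. Where identity must be certain, use juxtacellular recording and labeling.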